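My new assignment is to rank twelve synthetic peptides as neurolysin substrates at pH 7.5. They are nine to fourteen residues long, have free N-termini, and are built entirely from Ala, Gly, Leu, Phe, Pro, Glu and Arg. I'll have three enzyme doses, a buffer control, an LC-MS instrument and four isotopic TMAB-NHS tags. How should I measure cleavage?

Tagging and pooling is the natural choice, though it exposes each tube to a different reactive preparation. Unequal side reactions could then drain a peak and imitate digestion. But that requires a susceptible group. TMAB-NHS impurities iodinate Tyr and His and cyanylate Cys, which is why one normally searches for those products and excludes every peptide containing these residues. None is among my seven building blocks, so there is nothing to exclude.

I'll label the reactions separately, pool them and quantify all twelve peptides, taking cleavage as 1 − enzyme intensity / control intensity. Given a consistent dose trend, at least 60% at the top dose marks a good substrate, and 20–60% a weak one.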